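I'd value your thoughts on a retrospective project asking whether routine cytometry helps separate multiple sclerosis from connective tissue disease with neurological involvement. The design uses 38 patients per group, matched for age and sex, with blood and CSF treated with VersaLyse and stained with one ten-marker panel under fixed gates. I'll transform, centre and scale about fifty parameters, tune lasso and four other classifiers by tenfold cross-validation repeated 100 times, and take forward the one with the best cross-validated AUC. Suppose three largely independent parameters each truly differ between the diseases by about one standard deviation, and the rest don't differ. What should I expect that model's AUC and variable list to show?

Lasso works best when a few strong, weakly correlated predictors sit among irrelevant ones, which is the situation supposed here. Each true parameter alone gives an AUC near 0.76. Together they separate the groups by √3 standard deviations, giving an ideal AUC near 0.89 under approximate normality.

Could chance patterns dominate with fifty variables and 76 patients? Each real difference has an expected t statistic near 4.4, whereas the largest of 47 null variables typically reaches about 2.4, so the real signals should usually lead. Tuning and choosing the winner on the same cross-validation adds optimism that repetition does not remove. However, the five classifiers' scores are correlated, so this is probably a few hundredths, far too little to create the separation.

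The winning model, probably lasso or a similar sparse method, should show a cross-validated AUC of roughly 0.85, with sampling uncertainty of about 0.09 either way and slightly lower performance in comparable new patients. Its list should usually contain all three true parameters near the top, plus several, sometimes ten or more, spurious ones with small, unstable coefficients. The discrimination would be real. Nested cross-validation would remove the selection optimism, and bootstrap selection frequencies would help identify the dependable markers.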